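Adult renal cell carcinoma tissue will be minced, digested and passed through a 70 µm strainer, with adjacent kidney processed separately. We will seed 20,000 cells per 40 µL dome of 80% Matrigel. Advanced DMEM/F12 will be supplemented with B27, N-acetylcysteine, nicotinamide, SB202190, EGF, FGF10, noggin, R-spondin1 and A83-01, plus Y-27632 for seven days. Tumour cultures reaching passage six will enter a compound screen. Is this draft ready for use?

The draft counts continued growth as success, although nothing in it separates the target cells from their neighbours. Serial culture rewards whatever multiplies best, so an ingredient included just in case can do harm by helping a competitor.

Normal renal epithelium will pass through your strainer with the cancer cells, and it benefits from R-spondin1 and A83-01. One might expect the tumours to need these too, as they seldom carry Wnt or TGF-β pathway mutations, but for reasons still unknown they don't. You risk reporting the drug responses of normal cells as those of a patient's cancer. Removing the pair should reduce that risk, though by how much is uncertain. I suggest these revisions.

1. Omit R-spondin1 and A83-01 from the outset. Noggin and FGF10 are also unnecessary.
2. Retain EGF at 50 ng/mL, even for tumours with VHL loss, since most depend on it.
3. Seed several tumours and their adjacent kidney equally in your original medium and in versions missing one factor each.
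4. At two weeks, normalise counts to the original medium and score morphology. Prefer omissions that preserve tumour growth while reducing normal growth, and test them jointly over several passages.
5. Admit a line to the screen only after its histology, mutations and copy number have been checked against the parent tumour.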